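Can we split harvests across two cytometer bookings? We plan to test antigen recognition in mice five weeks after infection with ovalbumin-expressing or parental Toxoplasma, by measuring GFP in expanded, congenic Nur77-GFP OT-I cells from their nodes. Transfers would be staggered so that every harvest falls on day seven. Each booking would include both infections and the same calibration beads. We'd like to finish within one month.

Best answer: Instrument drift is covered by your beads and balanced bookings.

Look instead at committing every session to a single late reading of an indirect marker. Unless that marker is known to discriminate in the conditions at hand, careful scheduling may simply reproduce a false negative, and evidence that needed labelling at the outset can't be added afterwards.

For your cells, Nur77-GFP at day seven can be indistinguishable between those infections even though the antigen is being recognised. The reason is still open. Two matching sessions would make the wrong conclusion all the more convincing, and you would have used up the cohort.

Split the harvests, but put CellTrace Violet labelling into each transfer day, after expansion and just before injection. Make complete dilution among congenic donors your deciding result, as it is typically four- to sixfold more frequent with antigen. Keep parental-infected mice in both bookings, and don't economise by replacing them with non-draining nodes, which can be equally positive. Then test the ovalbumin-minus-parental difference for each node type, with booking as a block.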